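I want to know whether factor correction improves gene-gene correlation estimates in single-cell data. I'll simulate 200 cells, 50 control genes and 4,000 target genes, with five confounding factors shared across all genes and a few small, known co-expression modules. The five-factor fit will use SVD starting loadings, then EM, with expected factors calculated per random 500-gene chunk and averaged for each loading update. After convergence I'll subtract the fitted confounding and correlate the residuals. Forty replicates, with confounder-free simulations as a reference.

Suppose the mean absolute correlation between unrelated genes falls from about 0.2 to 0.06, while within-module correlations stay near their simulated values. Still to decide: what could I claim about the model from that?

A factor model describes expression as a few cell-level variables multiplied by gene-specific loadings, plus residual variation. Confounders shared by thousands of genes dominate the leading components, whereas small modules contribute little. With five true confounders and five fitted factors, the fit should be spent on the confounding and leave the modules in the residuals.

Averaging expected factors over chunks only approximates the full E-step. That could matter if chunks carried little information or described differently rotated factors. Here each has 500 random genes informing just five factors, and all use the same current loading matrix, so their estimates should agree closely.

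The remaining 0.06 needs comparing with sampling noise. For independent genes in 200 cells, the standard deviation of a correlation is about 1/√200, or 0.07, giving a mean absolute value of roughly 0.056. The confounder-free simulations should land there too. Preserved module correlations show that the drop did not come from erasing all covariance.

I could therefore claim that the correction removes nearly all the spurious correlation, bringing unrelated pairs to about the sampling floor while retaining true co-expression. That is a real improvement in the estimates under the simulated conditions: broadly shared confounders, the correct number of factors and small modules. I'll report the uncorrected, corrected and confounder-free values together, for both unrelated and within-module pairs, with their spread across the forty replicates.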